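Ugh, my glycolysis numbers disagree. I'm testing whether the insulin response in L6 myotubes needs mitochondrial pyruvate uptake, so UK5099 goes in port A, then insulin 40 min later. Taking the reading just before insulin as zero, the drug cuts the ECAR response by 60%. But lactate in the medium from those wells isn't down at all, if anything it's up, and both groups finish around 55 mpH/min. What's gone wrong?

Probably nothing went wrong with the assay, and the 60% comes from where you set zero. Blocking mitochondrial pyruvate uptake diverts pyruvate to lactate, so UK5099 usually raises ECAR before insulin arrives. If both groups finish at 55 and the treated wells rose less, they must have started higher. For example, 30 to 55 versus 45 to 55 gives exactly your 60% inhibition. Lactate accumulates over the whole run, including those 40 minutes, so unchanged or higher lactate fits.

Replot the raw traces and compare the readings before port A, before insulin and at the end. If the groups separate after UK5099, that confirms it. If they already differed, check seeding and normalize to the initial baseline. Then recalculate with the reading before port A as zero. If the total rise is the same in both groups, you haven't shown that the response needs pyruvate uptake.

What remains open is whether the two effects overlap, insulin works less well or glycolysis has simply hit its ceiling. Run vehicle and UK5099, each with and without insulin, then inject rotenone/antimycin A at 0.5 µM each, followed by 50 mM 2-deoxyglucose. Use the insulin-free wells to follow drift and the drug's own effect. Subtracting them assumes that the drug and insulin effects add together, and would give you the same apparent inhibition. If ECAR climbs well past 55, there was room to respond, though the effects could still overlap. If it doesn't, you may be at the ceiling, which could hide a real effect.

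A smaller contributor is respiratory CO2, which also acidifies the medium and can fall with UK5099. That could explain slightly more lactate at the same final ECAR. Using the Glycolytic Rate Assay medium and analysis lets you subtract it. Collect lactate from parallel wells just before and after the insulin period, so that both methods cover the same interval.

For a check that doesn't rely on ECAR, measure 2-deoxyglucose uptake and phospho-Akt after three to four hours of serum starvation and about 20 minutes of 100 nM insulin. Preserved responses with UK5099 would show that those insulin actions don't need mitochondrial pyruvate uptake.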